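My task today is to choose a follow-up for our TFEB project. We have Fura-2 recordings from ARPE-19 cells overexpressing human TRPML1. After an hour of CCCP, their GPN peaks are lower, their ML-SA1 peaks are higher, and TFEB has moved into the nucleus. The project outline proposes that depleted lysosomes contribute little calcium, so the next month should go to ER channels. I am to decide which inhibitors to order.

Before dropping lysosomes, I need to account for both peaks. GPN roughly reports what is stored, whereas ML-SA1 also reports how readily TRPML1 opens. Sustained oxidant activation can drain some calcium while increasing agonist-driven release, even in an overexpressing line. The store may be low precisely because TRPML1 keeps supplying calcium to the cytosol.

I will first calculate baseline-subtracted CCCP-to-vehicle ratios, checking that the probes went on separate coverslips in Ca²⁺-free solution with 1 mM EGTA. A GPN ratio under one alongside an ML-SA1 ratio over one puts TRPML1 first among my candidates.

So I will order ML-SI3 and N-acetylcysteine. Oxidant-activated channels may need around 50 μM ML-SI3, and a failed low dose could wrongly send us to the ER. I will also request whole-endolysosome recordings, expecting a raised basal current that 5 mM N-acetylcysteine during treatment largely prevents.

Then I can test whether channel inhibition reduces TFEB entry into the nucleus. The leak remains an inference, and the imaging alone does not establish what moves TFEB.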